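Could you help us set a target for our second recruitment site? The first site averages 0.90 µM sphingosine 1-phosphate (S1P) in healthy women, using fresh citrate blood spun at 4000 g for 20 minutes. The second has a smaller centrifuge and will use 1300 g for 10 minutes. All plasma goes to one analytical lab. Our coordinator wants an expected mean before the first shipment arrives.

Do not raise the target just because the centrifuge is weaker. Ten minutes at 1300 g can be enough to eliminate the large platelet contribution, and your first site's prolonged spin may itself lift S1P slightly, conceivably through release from deformed red cells.

First, have each site count platelets in its own fresh plasma. Settings alone cannot tell you the outcome, because clearance varies from lab to lab for reasons that remain unclear. If plenty remain, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing.

Second, once both sites show good clearance, give your coordinator a tentative 0.81 µM. That uses a guessed multiplier of 0.9, which does not apply to platelet-rich samples.

Third, test it, since evidence for the rise is limited and labs disagree. Put each volunteer's fresh blood through both procedures, compute exp(mean(ln(second/first))) with a confidence interval, and multiply 0.90 µM by that factor.

Finally, check that the roughly 10% dilution by citrate is handled identically for both sites.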